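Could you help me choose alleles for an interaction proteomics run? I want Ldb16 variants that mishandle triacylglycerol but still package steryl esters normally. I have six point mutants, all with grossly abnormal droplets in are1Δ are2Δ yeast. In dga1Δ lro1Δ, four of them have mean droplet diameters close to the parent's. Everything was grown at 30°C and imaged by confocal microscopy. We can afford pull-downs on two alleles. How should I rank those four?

Most people would pick the two whose means lie nearest the parent's. However, dga1Δ lro1Δ cells form so few, small droplets at 30°C that even complete loss of seipin function looks mild. Your four alleles may be defective with both lipids. Retest them at 37°C, which builds up steryl ester, adds droplets and makes seipin defects pronounced.

1. Preculture the parent, the four mutants and ldb16Δ overnight, all in dga1Δ lro1Δ, with at least three biological replicates.
2. Dilute to OD600 0.1 in inositol-free synthetic medium containing 2% glucose.
3. **Shake at 200 rpm and 37°C for 24 hours.** This is the decisive change, and a week of culture is unnecessary. Keep a parallel 30°C set, and verify that every strain is stationary and viable.
4. Add 1 µg/mL BODIPY 493/503 and acquire confocal stacks through entire cells, ideally at super-resolution.
5. Threshold maximum projections and split touching droplets by watershed. Retain objects of circularity 0.8–1.0, using the fitted ellipse's major axis as diameter. Look through the rejects for clusters.
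6. Size about 1,500 droplets per genotype, and count droplets in 100 or more cells, recording zeros.
7. Bin diameters at 0.05 µm and compare Gaussian and log-normal fits by Akaike's information criterion, where lower is better. Expect a roughly Gaussian parent. Defective alleles can gain both size extremes without moving the mean.
8. Shortlist an allele only if it remains parent-like while ldb16Δ is clearly abnormal and the parent has gained droplets.

Heat also alters phospholipids, acyl chain saturation and diacylglycerol, and it could destabilize a point mutant. To confirm without warming, put the alleles into cells lacking all four neutral lipid acyltransferases and carrying galactose-inducible ARE1. Grow in raffinose and add 2% galactose. Most control cells should have droplets within an hour, whereas seipin mutants lag and look abnormal at 24 hours.

Spend the proteomics budget on alleles that hold up, and be prepared for none to qualify.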